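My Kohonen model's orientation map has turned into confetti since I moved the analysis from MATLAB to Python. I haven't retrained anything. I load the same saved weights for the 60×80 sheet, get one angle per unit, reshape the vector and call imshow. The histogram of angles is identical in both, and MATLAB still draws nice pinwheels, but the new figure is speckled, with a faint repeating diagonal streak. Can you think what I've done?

You've almost certainly reshaped in the wrong order. MATLAB fills arrays down columns, while NumPy fills along rows by default. That preserves every angle, hence the identical histogram, but separates neighbors in a regular pattern, hence the streak.

Use `angles.reshape((60, 80), order='F')`, with the same dimensions as your MATLAB call. If that call reshapes to 80×60 and then transposes, copy both steps.

To confirm, save MATLAB's finished map and angle vector, load them with `scipy.io.loadmat(filename, squeeze_me=True)`, and compare them with Python's using `np.allclose`.

- If the vectors match but the maps don't, the final reshape is still wrong, so check for swapped dimensions.
- If the vectors match only after sorting, the units were reordered earlier. Look for another reshape or flatten that needs `order='F'`, and check the weights' shape, because h5py returns MATLAB v7.3 arrays with their axes reversed.
- If the maps match but the figures differ, only the display settings are left.

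For the figure, use `cmap='hsv', vmin=0, vmax=np.pi, interpolation='nearest'`, assuming radians wrapped from 0 to π. The cyclic colormap gives 0° and 180° the same color, and nearest interpolation avoids false fringes where the angle wraps. If you also reshape each unit's weights to view its receptive field, use Fortran order there too, or square patches will come out transposed.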